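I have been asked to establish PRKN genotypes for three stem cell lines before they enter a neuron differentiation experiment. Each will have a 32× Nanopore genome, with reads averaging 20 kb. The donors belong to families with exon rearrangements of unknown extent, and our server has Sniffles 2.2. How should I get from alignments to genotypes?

Whatever I use will decide which candidates I get to see. If it judges them by resemblance to an ideal example, the awkward but real ones will go missing. I remember that root DNA with poor absorbance ratios can amplify perfectly well, so a purity cutoff throws away good samples before any PCR can vindicate them.

Sniffles has its own ratio. Beyond 50 kb, a deletion's central depth must be below about 0.66 of its flanks. The expected 0.5 is close enough for patchy coverage to spoil it. I could end up labelling a line with no working copy as a carrier.

So a correct call on one allele won't settle anything, because a larger deletion on the other may be missing. I'll first plot binned depth through PRKN and a few megabases each way, estimating copy number as twice local depth over baseline. Then I'll compare defaults with `--long-del-coverage 1.5`, check extra calls against depth and junction reads, and phase any pair. Large gains I'll take from the plot, since they can escape both retuning and realignment.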